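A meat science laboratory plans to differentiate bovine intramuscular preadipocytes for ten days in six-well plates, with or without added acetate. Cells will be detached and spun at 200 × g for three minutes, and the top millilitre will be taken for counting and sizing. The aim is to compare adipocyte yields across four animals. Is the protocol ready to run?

The protocol draws a conclusion about a whole culture from one part of a tube. Where position depends on a property that varies within the target, such sampling lowers the total and favours one kind of member. Protein chemists meet this when a digested membrane complex sediments normally but leaves a heavily labelled fragment near the top of the gradient, so that analysing only the main peak undercounts it.

Here the top millilitre corresponds to the peak, and any adipocytes that sink correspond to the stray fragment. Yields would read low. If acetate merely made cells more buoyant, it could appear to make more of them.

Adipocytes grown in culture do not reliably float. Mouse OP9 cells induced for six days pellet, even at diameters above 35 µm, whereas human marrow stromal and C3H10T1/2 cultures can form a surface layer. The difference is unexplained, so loss of these bovine cells is a suspicion that needs a pilot.

For each treatment, reserve a well-mixed, unspun sample. Count and size nucleated, lipid-rich cells in the surface, underlying liquid and pellet, and balance them against that sample. If nearly all float, collect and wash the layer. If many sink, measure yield in unspun suspensions, and use gentle size separation for any work needing purified cells.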